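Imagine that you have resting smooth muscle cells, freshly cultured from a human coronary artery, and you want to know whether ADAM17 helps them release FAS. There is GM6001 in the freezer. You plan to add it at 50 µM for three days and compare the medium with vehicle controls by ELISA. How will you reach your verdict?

A small drop cannot acquit ADAM17. In human vascular smooth muscle cells, GM6001 and BB-94 barely dent soluble FAS, but knocking down ADAM17 brings it down. Perhaps the drugs fail to stop cleavage, or perhaps knockdown works indirectly. That remains open.

So follow weak inhibition with two independent shRNAs, used separately, alongside a non-targeting control. Blot to confirm that ADAM17 is depleted, then measure FAS per cell in 72-hour medium. You gain a second line of evidence, without any guarantee that it is the better test. When both hairpins reduce release, keep ADAM17 among your suspects.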